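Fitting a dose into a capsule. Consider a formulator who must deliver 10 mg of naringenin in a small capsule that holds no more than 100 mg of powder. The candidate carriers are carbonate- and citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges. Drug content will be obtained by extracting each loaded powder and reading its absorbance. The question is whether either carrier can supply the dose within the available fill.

The usual approach is to stir drug and carrier in water, freeze-dry the supernatant, and calculate the fill from that product. Its flaw is that the powder holds about a tenth as much naringenin as one made by soaking in ethanol and filtering, so a suitable carrier would be rejected.

Prepare the material in absolute ethanol instead, with 5 mg/mL carrier and 10 mg/mL drug. After 48 hours of stirring away from light, filter and dry the solid at 25 °C for 72 hours. Assay it and express loading as L = 100 × drug mass / carrier mass, a figure that includes surface drug. The required fill is then dose × (100 + L) / L.

For the carbonate network, L is roughly 20, so the dose needs about 60 mg of powder. The aqueous procedure would push that to around half a gram. The citrate network reaches only about 5 even from ethanol, requiring some 200 mg. The formulator should therefore choose the ethanol-loaded carbonate network and set the exact fill from the batch assay.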